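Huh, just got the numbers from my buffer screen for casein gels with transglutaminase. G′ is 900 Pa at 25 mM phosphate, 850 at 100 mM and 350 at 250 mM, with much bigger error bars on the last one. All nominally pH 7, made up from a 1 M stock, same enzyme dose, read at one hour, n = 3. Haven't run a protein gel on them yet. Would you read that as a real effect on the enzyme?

Not yet. The drop at 250 mM may well be real, but I'd suspect the casein first. Microbial transglutaminase needs no calcium and generally works well in phosphate, and 900 versus 850 Pa is probably no difference at n = 3.

Strong phosphate competes for calcium, disrupts micelles and changes how caseins associate, so the same cross-linking can give a weaker gel. Even with caseinate, that much salt can alter aggregation. Patchy gels, or slip on expelled liquid, would explain your error bars, so look for changes in turbidity or weeping, and try roughened plates.

Next I'd check pH. Phosphate shifts by a few tenths on dilution from 1 M, and casein pulls the weakest buffer furthest, so measure and adjust the complete mixtures. Slower cross-linking comes third, and a single reading at one hour can't separate a slow gel from a weak one.

The protein gel is your quickest way to decide. Sample the 25 and 250 mM reactions at 0, 5, 15 and 60 minutes, stop them in hot reducing SDS sample buffer, and load equal protein. If your stock is potassium phosphate, dilute the samples well, since potassium precipitates SDS. Compare monomer loss, as the large polymers won't enter the gel. Similar rates point to network structure, while slower loss at 250 mM means either a less active enzyme or less accessible casein. Only then would I bother with a hydroxamate activity assay, with standards in each buffer because phosphate interferes with the colour.

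In the same run, include 25 mM phosphate plus about 0.5 M NaCl to roughly match the ionic strength, and follow G′ for three hours. If NaCl reproduces the drop, it's a general salt effect, and if the 250 mM gel catches up, it just needs a longer cure. If you only need a working buffer, use 50 mM and carry on.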